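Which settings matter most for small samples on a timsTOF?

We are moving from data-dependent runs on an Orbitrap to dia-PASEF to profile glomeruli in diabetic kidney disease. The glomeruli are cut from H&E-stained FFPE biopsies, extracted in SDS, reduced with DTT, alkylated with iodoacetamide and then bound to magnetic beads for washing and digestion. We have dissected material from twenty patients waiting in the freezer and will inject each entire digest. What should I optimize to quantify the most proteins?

**Best answer:** What catches my eye is that iodoacetamide meets your lysate while the eosin is still in it. Reducing and alkylating H&E extracts before clean-up can cut peptide recovery by as much as a factor of five. That happens in the tube, so a different spectrometer or window scheme cannot bring the material back. When you inject everything, lost peptide means lost signal.

Fix this before tuning acquisition. Keep both reagents out of the extraction, and mix each cleared lysate with 200 µg of SP3 beads plus 2.5 volumes of acetonitrile. After 10 minutes of shaking, remove the supernatant on a magnet and do three washes, two with 70% ethanol and the last with acetonitrile. Reduce and alkylate the washed protein in 80 µL of 50 mM ammonium bicarbonate, then continue with trypsin and peptide clean-up. Expect roughly what unstained glomeruli would give.

Eosin's role is likely but unconfirmed, and I am extrapolating from brain and data-dependent acquisition. Before thawing the cohort, prepare expendable kidney from a few donors each way, with and without stain, and measure peptide per tissue area by fluorescence.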